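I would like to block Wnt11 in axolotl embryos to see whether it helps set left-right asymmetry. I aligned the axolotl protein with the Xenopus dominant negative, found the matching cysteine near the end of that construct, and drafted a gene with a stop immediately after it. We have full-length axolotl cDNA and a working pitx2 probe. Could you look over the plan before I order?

Order several endpoints: yours, one about 12 residues earlier, and another neighbor, all without added terminal residues. Alignment cannot pick the winner, since that shortening strengthens human WNT11 as an inhibitor but weakens frog Wnt11b. Evidence beyond that pair is lacking, so test axolotl directly.

Inject equal mRNA doses into siblings, including full-length and Xenopus inhibitor references. Blot a shared epitope and normalize to a loading control. Score pitx2 as left, right, bilateral or absent. In frogs, inhibition increases absence, while excess ligand mainly gives bilateral expression. If your references agree, keep the well-accumulating construct that most increases absence.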